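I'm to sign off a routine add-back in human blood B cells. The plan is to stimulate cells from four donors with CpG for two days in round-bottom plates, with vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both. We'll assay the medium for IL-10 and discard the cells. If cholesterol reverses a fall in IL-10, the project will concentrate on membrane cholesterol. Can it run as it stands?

What am I taking on trust? The well that carries the whole argument contains both an inhibitor and a rescuing agent, and nothing tells me whether the pathway is still inhibited there. Showing that an inhibitor works alone says little about how it works in a mixture. If the second ingredient disables the first, recovery can't identify what the cells were missing.

So if cholesterol releases the repression imposed by 25-HC, we could spend months on membranes when IL-10 really depends on something made earlier in the pathway.

I'd have guessed that two sterols would repress more strongly than one. But in activated human CD4+ T cells, soluble cholesterol brings back the SREBP-2 target transcripts that 25-HC turns down. That has no established explanation, so for B cells it is only a suspicion, though a cheap one to check.

I'll approve the plan once we keep the cells. All four conditions get qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, expressed as 2^(−ΔCt) over the donor's vehicle value. First I'll confirm that 25-HC alone lowers them. If they're still down when IL-10 is rescued, cholesterol probably bypasses the block. If they're back up, I'll record only that it counteracted 25-HC, and keep the intermediates in the project.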